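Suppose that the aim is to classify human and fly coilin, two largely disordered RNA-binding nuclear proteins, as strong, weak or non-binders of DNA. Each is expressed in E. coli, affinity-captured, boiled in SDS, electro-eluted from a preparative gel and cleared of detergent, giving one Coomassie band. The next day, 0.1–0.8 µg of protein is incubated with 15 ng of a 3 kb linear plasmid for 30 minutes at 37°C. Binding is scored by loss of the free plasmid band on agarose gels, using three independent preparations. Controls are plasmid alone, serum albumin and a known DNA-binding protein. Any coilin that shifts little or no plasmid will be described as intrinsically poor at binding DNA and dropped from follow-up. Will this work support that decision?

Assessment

Boiling in SDS unfolds proteins, so could that alone erase binding? Coilin is largely disordered, and disordered binding regions have little structure to recover. A folded domain might suffer, but with the detergent removed, denaturation alone would not make me reject this preparation.

Is there enough protein? Fifteen nanograms of a 3 kb plasmid is about 8 femtomoles. Taking coilin as roughly 65 kDa, 0.1–0.8 µg is about 1.5–12 picomoles, or 200–1,500 proteins per plasmid. A strong binder should visibly deplete the free band at that excess.

But are those proteins' binding sites empty? An RNA-binding protein expressed in E. coli meets abundant bacterial RNA and can carry it through affinity capture. Boiling in SDS should separate them, but it does not destroy all the RNA. RNA is negatively charged and runs in the same direction as SDS-coated protein, so a smear of fragments can overlap the excised band. Electro-elution would recover both, and detergent removal would let them reassociate. Coomassie does not reveal RNA, so one band offers no reassurance.

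Would a little carryover matter? Just 5% RNA by mass in 0.8 µg of protein is 40 ng, nearly three times the plasmid, and it has overnight to occupy the basic regions that would bind DNA. Human and fly coilin could retain different amounts, creating an apparent species difference. Three preparations would repeat that bias, and neither albumin nor the known DNA binder would expose it.

As it stands, the work cannot justify calling either coilin intrinsically poor at binding DNA. I am confident of that gap, although masking by RNA remains a risk until tested. I would split each preparation and compare RNase-treated with mock-treated protein, including an RNase-only plasmid lane because RNase A can itself bind DNA. I would also confirm nucleic acid removal after cleanup, using a sensitive fluorescent stain. Only a coilin that still shifts little plasmid once demonstrably clean should be dropped, and described as weak under these conditions.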